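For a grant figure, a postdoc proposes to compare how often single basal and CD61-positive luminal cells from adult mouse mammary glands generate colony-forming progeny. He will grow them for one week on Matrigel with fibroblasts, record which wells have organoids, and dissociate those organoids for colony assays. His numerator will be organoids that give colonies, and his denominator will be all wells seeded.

Testing only the organoids leaves out about half the luminal wells with colony-forming cells, since those wells look empty. Few basal positives are lost, so similar frequencies will appear unequal. He should score pilot wells from both populations, replate every one separately into a colony assay regardless of appearance, and compare the two results for each well. Output per positive clone belongs in a separate panel. If the apparently empty wells change the comparison, he should replate without selecting for organoids throughout, and divide colony-positive wells by all wells assayed.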